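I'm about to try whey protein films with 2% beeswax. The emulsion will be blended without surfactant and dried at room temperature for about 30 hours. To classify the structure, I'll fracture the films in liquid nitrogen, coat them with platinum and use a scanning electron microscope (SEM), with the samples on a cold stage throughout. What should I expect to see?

Many would worry about beeswax melting under the beam, but the cold stage should prevent that. Consider instead that your mixture has a long time to separate, and that you will judge it by the texture of a break. Texture is an unreliable guide to identity: neighbouring regions can be made of quite different things and still fracture as one.

I'd therefore expect globules or their sockets in a compact matrix, quite possibly with no layers, whether or not the beeswax has partly separated. You could end up classing a stratified film as a uniform one.

In slowly dried pea protein films with candelilla wax, fracture SEM can miss wax layers at both the top and the bottom, probably because it mainly shows relief. For whey and beeswax this is only a suspicion, and I can't predict which face, if either, would be richer.

To settle it, colour the beeswax with Sudan III before blending, and view cross-sections by differential interference contrast at around 200× alongside plain whey film. Examine the upper and lower surfaces separately by SEM at 1000–2500×, in several places. Segregation should appear as coloured bands and surface deposits. Reserve "dispersed" for a film stained through its depth whose surfaces tell the same story.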